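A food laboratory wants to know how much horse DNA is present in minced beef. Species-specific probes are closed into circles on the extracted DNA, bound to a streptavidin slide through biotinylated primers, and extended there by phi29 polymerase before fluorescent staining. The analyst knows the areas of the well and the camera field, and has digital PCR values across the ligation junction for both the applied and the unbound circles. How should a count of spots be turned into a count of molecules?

Start with the circles on the glass, C = input − unbound. The images supply S = mean spots per field × well area ÷ field area.

Suppose a fraction p of those circles yields a visible product, and each visible product is scored as m spots on average. While products remain well separated, S = C × p × m. Reading S as C is therefore justified when both factors are near one.

Ordinary buffer spoils both. Products spread along the coated glass, so their light is diluted and p falls. Their irregular outlines contain several peaks, so m rises. Lowering the threshold recovers dim objects but admits more fragments and noise.

The shape must therefore change as the DNA grows. Amplify for two hours at 37 °C with 15% PEG 4000, which is 15 µl of 50% stock in 50 µl. Products become bright and round, giving S ≈ C. Compaction oligonucleotides leave S far smaller.

Because this concentration is established for only one slide type, compare 0, 10, 15 and 20%, and verify that S/C approaches one. Finally, target copies ≈ S ÷ (ligation efficiency × capture fraction), with both calibrated separately.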